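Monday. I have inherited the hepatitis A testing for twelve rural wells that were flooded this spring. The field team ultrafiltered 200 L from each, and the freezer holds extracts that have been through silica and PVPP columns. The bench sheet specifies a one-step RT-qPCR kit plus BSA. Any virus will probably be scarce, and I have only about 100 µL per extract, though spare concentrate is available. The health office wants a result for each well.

Ultrafiltration collects humic substances along with viruses, and two cleanup columns can still leave enough to hide an RNA target. I cannot count on the bench sheet's BSA, which may buy one cycle at best. The change that matters is adding T4 gene 32 protein (gp32). It coats single-stranded nucleic acids, probably aids reverse transcription, and can bring a suppressed signal forward by several cycles, sometimes a hundredfold in apparent copies.

My working mix will contain 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. Per 25 µL reaction, that is 0.0625 µL of 10 mg/mL gp32 and 0.5 µL of 20 mg/mL BSA, so both must go into the bulk mix. I will begin with 5 µL of template and give the standards identical chemistry. The betaine and GC enhancer stay in the freezer, since they can wreck RNA reactions.

Support for this recipe is slim, and not every lab sees a gain, so I need my own check. I will extract more of the worst concentrates, then spike hepatitis A control RNA into those extracts and into clean water. One plate will hold triplicates with neither protein, each alone, and both, plus unspiked reactions to account for native target. The delay, ΔCt, is extract Ct minus water Ct, and the fold suppression is about (1 + E)^ΔCt for fractional efficiency E. Whichever mix fails least and lags least wins.

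After that, every well still gets its own spike check with the hepatitis A assay. Clear water is no guarantee, and a surrogate might look fine while my target is suppressed.

Anything more than about two cycles late gets diluted or cleaned again, then rerun. I am keeping dilution as the fallback because 1:10 sacrifices about 3.3 cycles, which scarce virus cannot spare. If a well stays negative and inhibited, I will write "inconclusive."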